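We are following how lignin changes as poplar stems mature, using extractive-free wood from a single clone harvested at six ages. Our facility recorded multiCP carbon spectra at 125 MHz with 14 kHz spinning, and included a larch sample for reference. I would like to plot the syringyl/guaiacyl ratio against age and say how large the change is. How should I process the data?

A quick subtraction of the larch spectrum would probably show the right trend, but with ratios about half their proper size and a flattened curve. The likely cause is softwood's own 153 ppm shoulder, which removes genuine S intensity. MultiCP cannot repair that, because the loss occurs during processing.

Use constrained fitting, which tracks HSQC and pyrolysis mass spectrometry much more closely. Model a mid-series spectrum with pseudo-Voigt peaks for S at 153 ppm and G at 148.5 and 146.5 ppm, plus overlapping neighbors. Begin at 90% Gaussian and allow positions about 0.1 ppm of movement. Then fix every position, width and shape, leaving only amplitudes adjustable across the six ages. Divide the 153 ppm area by the sum of the two G areas.

Repeat from about seven starting conditions spanning 90% to 10% Gaussian. Plot the means, and label the standard deviations as fitting sensitivity.

Experience elsewhere is mixed, so test this on your instrument. Examine the residuals at both extremes of S/G, and compare a few harvests with HSQC, remembering that it is also semi-quantitative.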